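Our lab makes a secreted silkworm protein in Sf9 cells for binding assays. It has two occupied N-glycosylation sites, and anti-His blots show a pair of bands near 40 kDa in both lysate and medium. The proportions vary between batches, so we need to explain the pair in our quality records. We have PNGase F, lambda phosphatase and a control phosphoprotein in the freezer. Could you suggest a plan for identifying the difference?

Include a reaction that receives both enzymes. A pair can withstand each alone and still merge when the deglycosylated protein meets phosphatase. Glycans may hide the mobility change, or glycans or folding may shield the phosphate. A shifting control excludes neither possibility.

1. Collect lysate and medium with protease inhibitors and without phosphatase inhibitors. Exchange the medium into a phosphate-free buffer.
2. Divide each into four tubes for mock treatment, phosphatase only, PNGase F only, and both. Keep buffers, heating and incubation times identical.
3. Heat all tubes with SDS and reducing agent, cool them, and add excess nonionic detergent. Incubate with PNGase F where assigned.
4. Add phosphatase buffer and manganese throughout, then incubate with lambda phosphatase where assigned.
5. Load neighboring lanes on a gel that resolves well below 40 kDa, and measure the gap within each pair.

The comparison that matters most is PNGase F alone against both enzymes. If PNGase F closes the gap by itself, record N-glycans as the cause. If phosphatase closes it, alone or only after deglycosylation, record probable phosphorylation. If the gap survives complete double digestion, consider cleavage, O-glycosylation or alternative initiation, while allowing for resistant phosphate. Confirm that deglycosylation worked, since some insect glycans resist PNGase F. Judge the lysate and medium pairs independently.

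Any merged band should hold about as much signal as the original two, because losing one form to degradation also leaves a single band. Repeat with phosphatase inhibitors, which should preserve the pair. For firmer identification, use mass spectrometry, site mutants or a Phos-tag gel of deglycosylated material.

Evidence for this false negative is limited, and its frequency is unknown, so let your own four lanes show whether it applies. They will not detect phosphate that has no effect on migration.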